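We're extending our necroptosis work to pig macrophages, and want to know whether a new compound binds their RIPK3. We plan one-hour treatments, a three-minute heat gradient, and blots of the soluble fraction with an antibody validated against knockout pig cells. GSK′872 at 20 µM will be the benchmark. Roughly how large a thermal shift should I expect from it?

Antibody specificity would be most people's worry in pigs, but your knockout validation answers that. Notice instead that you're assuming one effect will bring another with it. When a test watches only the second, something fully active can score zero. T cells, for example, can kill tumour cells without measurably dividing, possibly because division needs extra stimulation, so proliferation screens throw away good killers.

In your case, binding is the activity and heat stabilization is what you watch, so you could wrongly dismiss RIPK3 as a target. I suspect that you'll see no shift at all. GSK′872 binds and inhibits purified RIPK3, yet doesn't detectably move the endogenous mouse or human curve. That is unexplained, and only a repeated comparison with vehicle will tell you whether pigs follow suit.

Don't build the project on that benchmark. Use recombinant pig RIPK3 kinase domain, at 6–12 µg per 25 µl with SYPRO Orange, and titrate your compound threefold from 30 µM. Include 30 µM GSK′872, which should raise the melting temperature. Back this with an ADP-detection assay controlled by 1 µM GSK′872, and believe a negative only where the reference has responded.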